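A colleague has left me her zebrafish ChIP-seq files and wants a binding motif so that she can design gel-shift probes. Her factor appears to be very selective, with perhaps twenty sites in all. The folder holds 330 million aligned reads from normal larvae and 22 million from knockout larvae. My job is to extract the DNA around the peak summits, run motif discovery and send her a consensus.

With so few sequences, each one shapes the motif. Her ChIP is fifteen times deeper than the control, and letting MACS2 scale it could cost me around half the sites that actual subsampling would find. That has thin support, from one factor and an early version, so I will measure it here.

I'll take five 10% draws before deduplicating, using `samtools view -b -s 1.1` with seeds 1 to 5. Each gets called against the knockout at q = 0.05, as does the undivided file. If that file yields fewer peaks, I won't use its list.

Then I'll ask whether more sites lie below threshold. With L estimated by cross-correlation, I'll rerun the draws using `-p 0.001 --scale-to large --nomodel --extsize L` and keep whatever consistently passes pairwise irreproducible discovery rate analysis at 0.01. A mismatch with the stricter calls means trying other depths.

Only the stable set goes into motif discovery. Weak sites spotted near related genes stay separate, and I'll request independent ChIP-qPCR, since every draw shares one library's artifacts.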